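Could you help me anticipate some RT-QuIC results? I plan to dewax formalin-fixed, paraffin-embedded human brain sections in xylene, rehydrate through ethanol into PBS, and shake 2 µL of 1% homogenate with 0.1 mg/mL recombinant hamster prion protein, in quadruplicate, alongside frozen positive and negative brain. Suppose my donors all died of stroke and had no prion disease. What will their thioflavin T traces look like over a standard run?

Let's start with what makes a trace rise. We need a template that converts recombinant prion protein into amyloid faster than it nucleates by itself, and stroke does not supply one.

Could fixation make a seed out of the brain's normal prion protein? Formaldehyde crosslinks proteins largely in their existing shapes, while heat and solvents can denature them. Neither is likely to build the ordered, stacked beta-sheet surface needed for templating. The assay is sensitive enough that a little true seed would matter, but crosslinking tends to reduce seeding even in prion-infected tissue, so we would worry more about weakened positives.

We might also ask about background from fixed tissue or age-related amyloid. We are adding only about 20 µg of tissue per well, so any fluorescence or dye binding should give at most a small offset, without sustained growth.

So we expect flat thioflavin T traces that stay below threshold and resemble the frozen negative, while the frozen positive rises after a lag and plateaus. An isolated late well can reflect spontaneous aggregation and would call for a repeat, but these donors should score negative, typically with none of four wells rising.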